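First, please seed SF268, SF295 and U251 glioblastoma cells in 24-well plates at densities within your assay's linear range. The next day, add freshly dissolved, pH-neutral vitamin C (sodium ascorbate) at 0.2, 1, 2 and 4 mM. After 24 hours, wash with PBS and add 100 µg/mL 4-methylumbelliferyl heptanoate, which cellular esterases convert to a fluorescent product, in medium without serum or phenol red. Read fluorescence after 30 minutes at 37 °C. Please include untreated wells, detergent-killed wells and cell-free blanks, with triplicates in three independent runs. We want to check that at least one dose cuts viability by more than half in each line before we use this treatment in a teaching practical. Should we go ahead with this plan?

Ascorbate is a reducing agent, so our first concern is whether it could generate signal without living cells. It can do that with tetrazolium or resazurin, which report reduction. Here, though, fluorescence comes from hydrolysis of an ester, and we wash the ascorbate away before adding substrate, leaving little opportunity for interference. Omitting serum removes its esterases, while the cell-free blanks account for spontaneous hydrolysis.

Could dead cells retain enough esterase to hide the killing? Cells with ruptured membranes leak their enzymes, and the wash removes these along with detached cells. Some dying cells may still contribute at 24 hours, but that would make our estimate conservative, and the detergent-killed wells establish the floor. Because we are working within the linear range, a halving of corrected signal should mean roughly half as many viable cells.

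We might also wonder whether the top dose harms cells for a trivial reason. At 4 mM, sodium ascorbate adds about 8 milliosmoles per litre to medium containing roughly 300, a change of under three percent. The solution is neutral, so neither osmotic stress nor acidity is a plausible explanation for substantial death.

That leaves whether the doses are strong enough. Millimolar ascorbate kills cultured cells mainly by generating hydrogen peroxide in the medium, so potency depends on cell density and on scavengers such as pyruvate and catalase. The lines may well differ, but a twentyfold range reaching 4 mM covers concentrations that are commonly toxic to glioblastoma cells, and fresh preparation avoids losses during storage. We need only one effective dose per line, and if a line resists them all, that is exactly what this check should reveal before the class. Triplicates in three independent runs are ample for seeing whether such a large effect is repeatable.

I am confident that none of these concerns undermines the experiment, and that it will tell us whether the treatment suits the practical. We should go ahead as planned.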